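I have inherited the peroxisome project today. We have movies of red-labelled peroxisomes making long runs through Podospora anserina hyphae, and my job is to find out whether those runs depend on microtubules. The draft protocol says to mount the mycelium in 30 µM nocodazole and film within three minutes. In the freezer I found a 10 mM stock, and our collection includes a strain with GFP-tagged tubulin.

That is a yeast-sized dose, so continued runs would tell me little. Podospora bundles can persist at 175 µM, and immediate loss needs around 350 µM. My stock would then contribute 3.5% DMSO, so I'll make a 33 mM one and match controls at about 1.1%. First I'll mount the tubulin strain at 30, 45, 90, 175 and 350 µM, inspecting hyphae at three minutes. The lowest concentration that leaves no bundles becomes my working dose. Findings differ between labs, which is another reason to check in my own cells.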